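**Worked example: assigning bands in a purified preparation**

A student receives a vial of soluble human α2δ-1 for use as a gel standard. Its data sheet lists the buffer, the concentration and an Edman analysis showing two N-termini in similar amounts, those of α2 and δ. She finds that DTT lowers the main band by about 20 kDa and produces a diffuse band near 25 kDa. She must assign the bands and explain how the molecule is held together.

The ordinary interpretation applies: this preparation consists of two chains joined by disulphide bonds.

Caution is needed when a mobility change is the only evidence of cleavage. Truncated α2δ-1 secreted by HEK293 cells can show an equally large downward shift while mostly uncut, and ordinarily calls for a C-terminal blot and a comparison of reduced and unreduced intact masses. Here, however, sequencing has already found the start of δ in about the same amount as the start of α2. That free N-terminus exists only after the backbone has been cut, so a predominantly uncleaved sample is excluded.

The student can assign the bands directly. The large unreduced band is the linked α2δ-1 pair, the large reduced band is α2, and the small band is δ. Because the chains stay together in SDS but separate when DTT is added, disulphides must connect them. Variable glycosylation is the likely reason that δ looks diffuse.

She should estimate each size from a plot of log marker mass against migration distance and record the values as apparent masses. No further experiment is needed for this assignment.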